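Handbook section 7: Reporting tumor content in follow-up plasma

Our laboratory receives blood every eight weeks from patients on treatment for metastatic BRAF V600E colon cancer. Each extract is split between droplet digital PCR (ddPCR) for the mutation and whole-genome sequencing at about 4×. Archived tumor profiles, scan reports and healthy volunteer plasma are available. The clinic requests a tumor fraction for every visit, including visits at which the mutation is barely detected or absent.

1. Run ichorCNA on every draw, using a normal panel and low-purity initialization. Never substitute twice the ddPCR detection limit for a negative result. That limit applies to one locus, and genome-wide signal can still reach tens of percent.

2. Establish the local floor before issuing results. This step matters most, because ichorCNA plateaus near 5% in some datasets, even at 6×, and falls below 3% or to zero in many others. Use both volunteers excluded from the panel and patient samples independently known to have low burden. Volunteers alone can understate the floor by a few percentage points.

3. Correlate ichorCNA with ddPCR within each quartile of positive allele fractions. An overall correlation is dominated by high values. Where estimates stop falling with allele fraction, report "unquantifiable." Never report zero as "no tumor DNA," since such samples often contain detectable variants.

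4. Flag negatives well above the floor as possible ddPCR misses. Review the archived tumor profile, neighboring visits and scans, because matching gains and losses support a real signal. Agreement between programs that share reads and rely on copy number is weaker support. How often true misses occur is uncertain.

5. Check input for each flagged draw. The probability of sampling no mutant molecules is approximately exp(−300 × nanograms assayed × expected allele fraction). For 2 ng and an expected fraction of 0.06, this is exp(−36), so another explanation is needed.

6. Add fragment lengths when a value below the floor is required, since they supply further information. Compute GC-corrected ratios of short (100–150 bp) to long (151–220 bp) fragments per 5 Mb bin. Fit a random forest to ddPCR allele fraction using the first two principal components, chromosome-arm aneuploidy summaries and weights of a normal mixture fitted to lengths. Double the prediction only for diploid heterozygous mutations.

7. Validate that model with entire patients left out, because serial draws resemble one another, and assess low values separately. Performance is not established for early cancers, residual disease or tumors with few copy number changes.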